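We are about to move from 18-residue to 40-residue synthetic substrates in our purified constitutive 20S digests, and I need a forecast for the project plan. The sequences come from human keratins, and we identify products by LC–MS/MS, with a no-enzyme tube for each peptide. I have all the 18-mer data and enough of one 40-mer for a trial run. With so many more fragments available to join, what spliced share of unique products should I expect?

Put down about one fifth for now, and expect a lower share than your 18-mers give. Possible pairings are a poor guide. A fragment with an original end is released by one cut, while an interior fragment needs two, which probably explains why end-bearing products are so often spliced. A 40-mer adds interior without adding ends.

Refine the forecast in this order.

1. Digest the trial substrate for two hours, so that product re-entry is limited. Analyze undigested stock and the no-enzyme tube too.

2. Clean both old and new lists. Delete control products, then look in each stock for faulty chains, particularly deletions, and reject products with matching junctions. The proteasome can cut those chains into apparent splices that never show up in a no-enzyme tube.

3. Sort unique products into terminal ones, which contain the substrate's first or last residue, and internal ones. Check both partners of each splice, and flag products that map either way.

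4. Use share = wT + (1 − w)I. Here w is the terminal fraction of all products, and T and I are the spliced fractions within the terminal and internal classes. Take w from the trial run.

5. Until you have your own values, use T = 0.5 and I = 0.13. Assuming w lies between 0.1 and 0.3, the forecast is about 17–24%.

6. As digests accumulate, plot w, T and I against length. Mainly w should change. If the others move too, use length-specific values. Obtain intervals by resampling entire substrates.

7. Verify products you intend to pursue by digesting independently synthesized substrate.

Report T and I beside the total. Evidence is thin beyond about 35 residues, and sequence and search settings also matter, so trust the downward direction more than the exact range. The forecast concerns sequence diversity and does not predict molar yield or HLA presentation.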